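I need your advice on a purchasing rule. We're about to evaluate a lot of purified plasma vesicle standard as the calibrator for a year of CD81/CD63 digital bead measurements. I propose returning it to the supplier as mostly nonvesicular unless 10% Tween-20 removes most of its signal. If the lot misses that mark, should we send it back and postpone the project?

Hold on to the lot until you have a verified disruption control. Tween-20 can boost this two-marker signal, so your rule could reject good vesicles. Prolonged sonication can lower it to near background, but both observations rest on limited data from one standard.

Compare equal, replicated inputs of your lot untreated, in 1%, 5% and 15% Tween-20, and after 5 and 20 minutes of cooled sonication. Match detergent in blanks and calibrators. Wherever signal nears the blank, assay each antigen alone. Base your purchasing rule only on a treatment that removes signal while both survive.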